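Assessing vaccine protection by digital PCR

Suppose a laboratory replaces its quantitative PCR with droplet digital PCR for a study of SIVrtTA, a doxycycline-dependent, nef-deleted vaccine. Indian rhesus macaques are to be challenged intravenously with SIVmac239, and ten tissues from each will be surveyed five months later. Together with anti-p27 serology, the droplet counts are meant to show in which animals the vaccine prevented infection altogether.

Macaques with no detectable challenge-virus nucleic acid and no antibody boost can still have lymph node CD8+ T cells that recognise Nef, a protein missing from the vaccine. Anecdotally, spleens of protected SIVrtTA vaccinees can also stain for it.

The survey therefore needs two additions. Incubate live mesenteric node cells for 14 hours with challenge-specific Nef peptides (15-mers, 11-residue overlap, 5 µg/ml). Stain for IFN-γ, TNF-α, IL-2 and IL-17, accepting CD8+ responses above 0.01% after subtracting the medium-only value for each combination. Then stain spleen with the wild-type Nef antibody KK77. As cross-reactivity has yet to be ruled out, read both blind beside naive, infected and time-matched vaccinated but unchallenged controls.

Why would traces appear when PCR finds nothing? Most likely the challenge virus enters cells, makes Nef and is then suppressed or eliminated. T cell memory can outlast the genomes that droplets count.

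Use digital PCR to judge overt infection, but where Nef signals are confined to challenged animals, conclude that infection probably occurred and was contained or cleared.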